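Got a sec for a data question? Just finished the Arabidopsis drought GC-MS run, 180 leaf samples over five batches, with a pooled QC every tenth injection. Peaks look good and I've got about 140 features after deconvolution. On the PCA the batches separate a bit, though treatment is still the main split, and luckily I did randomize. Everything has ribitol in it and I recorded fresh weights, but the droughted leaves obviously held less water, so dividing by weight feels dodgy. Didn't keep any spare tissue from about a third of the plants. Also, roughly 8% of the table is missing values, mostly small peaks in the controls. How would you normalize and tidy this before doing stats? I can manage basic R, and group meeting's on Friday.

I'd skip fresh weight and use probabilistic quotient normalization (PQN), which needs no spare tissue.

First, divide by ribitol and drop failed injections. Correct each feature by its batch's QC median, since about four QCs per batch is too few for LOESS. Remove features with raw QC RSDs above 30% within batches, then apply PQN using consistently detected peaks.

Your gaps are probably below detection, so keep features present in 80% of either treatment. Reintegrate where possible, fill the rest with half that feature's minimum, and log2 transform. Report features largely absent from controls as detected or undetected.

Check that the QCs cluster on PCA, then run limma with treatment and batch, using FDR correction. PQN assumes most metabolites don't change, so for Friday, show which hits also survive fresh weight normalization.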